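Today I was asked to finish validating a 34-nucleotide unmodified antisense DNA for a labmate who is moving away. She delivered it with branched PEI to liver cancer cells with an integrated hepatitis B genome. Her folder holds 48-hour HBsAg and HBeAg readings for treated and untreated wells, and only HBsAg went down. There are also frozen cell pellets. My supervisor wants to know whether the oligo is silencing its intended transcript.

The natural first move would be to run a viability assay and a reagent-only well, then accept the result if both looked normal. That would settle little. Branched PEI carrying an arbitrary DNA of this size can cost cells about half their secreted HBsAg, with survival, HBeAg and viral RNA intact. The reagent by itself would look inert, as would naked oligo or a plasmid transfection.

So I will order a 34-mer with no target, also single-stranded and unmodified, and complex it at her mass ratio. Both oligos will go through the same dose series. At each dose, the fraction I can attribute to sequence is (control − antisense)/control, provided the effects multiply. I will record both against untreated wells too.

Her pellets allow an early look at RNA, but the real test is a transcript decrease against my new control. I also want activity in another carrier, with fluorescent DNA confirming entry. Little is known about how widely the background effect holds, so I will withhold judgment until I have measured it here.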